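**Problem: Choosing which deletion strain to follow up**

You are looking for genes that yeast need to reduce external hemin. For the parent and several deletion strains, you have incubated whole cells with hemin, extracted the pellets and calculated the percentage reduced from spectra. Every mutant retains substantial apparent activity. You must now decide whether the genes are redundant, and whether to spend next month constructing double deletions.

**Check first.** Find out how much pyridine was in the liquid added to the pellets. If it was the 40% of a total-heme recipe, the residual activity may have arisen during extraction. That strength pushes the ferrous signal up, most likely by letting internal reductants escape, so an inactive mutant could look competent. The old values cannot be reliably corrected. Remeasure before building strains.

**Remedy.** Change the extraction above all else, since 10–20% pyridine gives largely steady signals even under alkaline conditions. Use an anaerobic chamber and fresh, oxygen-free solutions without ferricyanide.

1. Set up a time course of several hours per strain. Each tube holds 5–10 OD600 units of washed cells and 5 µM hemin in 500 µL phosphate-buffered saline (PBS).
2. Harvest the cells and take off the buffer.
3. **Disperse them in 600 µL of 10% pyridine in 0.2 M NaOH, allow 1–2 minutes, and pellet immediately at full speed.** Do not sonicate or bead-beat.
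4. Withdraw 500 µL, avoiding the pellet. Adjust this to 20% pyridine using 125 µL PBS and 375 µL of 40% pyridine in 0.2 M NaOH.
5. Close 900 µL in an airtight cuvette in the chamber. Collect four scans from 500 to 600 nm within 15 minutes.
6. Afterward, reduce fully with 10 µL of 0.5 M dithionite in 0.5 M NaOH and scan once more.
7. From blanked, baseline-corrected peaks, compute 100 × A557 before dithionite / A557 after, and fit it against incubation time.

**Verify.** The concentration choice is only lightly tested, so inspect every strain's repeat scans. Gains suggest leaking cells, and losses suggest air. Steady scans still leave very fast reduction during extraction possible. Confirm that rates are proportional to cell number and that a no-cell tube lacks the ferrous peak.

**Decide.** Compare slopes, since as much as a fifth of the heme may read as reduced from the start. A nearly flat mutant merits complementation first. If all retain a clear slope, redundancy remains plausible.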